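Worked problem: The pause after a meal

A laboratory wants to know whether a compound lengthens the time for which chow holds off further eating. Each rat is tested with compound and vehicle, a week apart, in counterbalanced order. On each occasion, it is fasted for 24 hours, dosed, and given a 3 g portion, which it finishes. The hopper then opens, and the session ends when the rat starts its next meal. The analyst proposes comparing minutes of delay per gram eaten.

The pause after a meal depends on all the food in the gut, including whatever remains from earlier meals. In continuous records of free feeding, meal size is therefore a poor guide to fullness. Such records call for carrying food forward with the emptying model dx/dt = −k√x and regressing intervals on fullness at the end of each meal. Dividing by meal size would ignore the leftovers and spread baseline waiting time over a varying number of grams.

Here, however, each session contains one identical portion eaten after a long fast. The stomach starts essentially empty, so reconstructing fullness would return 3 g for every observation. There is nothing to carry forward and no variation from which to fit a slope. The proposed ratio is just the interval divided by a constant, and it gives a fair comparison. Proceed as planned.

1. Apply the same definition of meal onset to every session, so that a brief nibble is treated consistently.
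2. Measure the time from the end of the test portion to the start of the next meal.
3. Divide by 3 g to obtain the satiety ratio in minutes per gram. Using the raw interval gives the same statistical conclusion.
4. Subtract each rat's vehicle value from its compound value. Pairing removes stable differences between animals.
5. Plot these differences and report their mean with a confidence interval. Use a paired t test if they are reasonably symmetric, and check that session order does not explain them.

A positive difference means that the compound lengthens the pause after this portion in fasted rats. Keep the conclusion within those conditions, because meals after a fast are atypical of spontaneous feeding. A single portion size also cannot distinguish longer baseline waiting from greater delay per additional gram, but the laboratory's question does not require that distinction.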